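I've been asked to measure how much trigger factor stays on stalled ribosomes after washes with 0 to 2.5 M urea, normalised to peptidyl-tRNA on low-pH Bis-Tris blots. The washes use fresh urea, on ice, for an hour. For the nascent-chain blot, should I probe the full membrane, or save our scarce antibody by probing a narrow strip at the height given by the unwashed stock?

Carbamylation is the usual concern with urea, but fresh solutions kept cold for an hour make it negligible.

The strip commits me to a position learned from untreated material. Treatment can leave a mark on migration that SDS fails to remove, and whatever moves beyond the area examined looks as though it has vanished.

Here the thing that might move is my denominator. Peptidyl-tRNA can run faster after intermediate urea concentrations, for reasons not yet known. Trimming off part of it would inflate the ratio and make trigger factor seem more resistant to washing than it is. With evidence from only one protein, I can't guess a safe strip width.

I'll probe the full membrane and place a box on the band in each lane. I'll also digest a portion of each washed sample with RNase A and run it alongside. Those should come out level, confirming that any dip depends on the tRNA and that the lower band belongs in my denominator as uncleaved chain.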